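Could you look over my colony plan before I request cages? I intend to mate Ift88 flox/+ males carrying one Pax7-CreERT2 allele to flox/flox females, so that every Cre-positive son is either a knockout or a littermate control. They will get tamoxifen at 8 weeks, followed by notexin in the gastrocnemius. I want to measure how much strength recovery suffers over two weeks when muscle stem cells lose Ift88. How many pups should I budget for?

Change the mothers to flox/+ first. Your cross produces no +/+ pups, so every Cre-positive control would lose one Ift88 copy after tamoxifen. In young males under your protocol, that leaves stem cell ciliation and strength recovery partway between wild type and knockout. You would underestimate the deficit you want to measure.

1. Mate your Cre-positive flox/+ males to Cre-negative flox/+ females.
2. Expect 1 pup in 16 to be a Cre-positive +/+ male, 1 in 16 a Cre-positive flox/flox male, and 1 in 8 a Cre-positive flox/+ male.
3. Give all three groups the same tamoxifen course. The +/+ brothers are your controls, and the heterozygotes form a separate partial-loss group.
4. Reserve at least four males per genotype for uninjured myofibers. Stain for PAX7 and detyrosinated tubulin, and score cilia blind, mouse by mouse, to confirm the deletion.
5. In the rest, express tetanic force on days 7 and 14 relative to each animal's pre-injury value.

Request cages for the flox/+ intercross, allowing about 16 pups for every control male you need.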